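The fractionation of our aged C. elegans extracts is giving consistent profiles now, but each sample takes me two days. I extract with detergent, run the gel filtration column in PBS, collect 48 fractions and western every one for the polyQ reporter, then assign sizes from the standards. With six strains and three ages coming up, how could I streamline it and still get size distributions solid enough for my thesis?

I would replace most of the westerns with plate fluorescence or dot blots, but first spend a day or two checking that elution really reflects size. With a detergent extract run in plain PBS, large aggregates may stick to the column and come off with the micelles, giving a reproducible false peak in the monomer or small oligomer range. Prions can do this, though not consistently between labs, and your reporter may be fine.

Using one old, aggregate-rich sample, spin each fresh peak at 100,000 g for an hour and blot supernatant and pellet. Anything supposedly small should stay soluble. Also locate the micelles with an extraction buffer blank, and compare total recovery with input. Rerun once with your detergent in the running buffer, since a shift towards the void suggests sticking. If the profile shifts, a small peak pellets or recovery is poor, keep detergent in the running buffer or try detergent-free lysis, and recheck. If that fails, use a 10 to 50% sucrose gradient.

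Once it passes, I would do the following:

- Snap freeze synchronised, washed worm pellets and extract in batches, keeping protein load and clearing spin constant. Mix strains and ages across days.
- Collect into 96-well plates and read fluorescence directly if the reporter is tagged. Otherwise, vacuum dot blot 50 to 100 µL per fraction with an input dilution series. Validate either against your existing westerns, since aggregation can alter fluorescence and epitope access.
- Western only six to eight pools per sample, which will reveal cleaved tag that the faster readouts miss.
- Run three biological replicates. That makes 54 runs, or roughly three weeks at four a day on a 24 mL column.

If you mainly need to compare aggregation between strains, SDD-AGE handles a whole replicate on one or two gels, and native agarose gels better preserve SDS-sensitive species. You could then reserve the column for the interesting conditions.

For the thesis, report the percentage of signal in the void, intermediate and monomer regions, plus the clearing pellet, where much of the aged material may be. Call the sizes apparent, because polyQ proteins run differently from globular standards.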